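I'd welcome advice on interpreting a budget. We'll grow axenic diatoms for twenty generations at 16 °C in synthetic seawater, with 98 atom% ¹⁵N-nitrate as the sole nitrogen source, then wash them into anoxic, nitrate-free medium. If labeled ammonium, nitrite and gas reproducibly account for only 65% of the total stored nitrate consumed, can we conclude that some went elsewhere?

Setting labeled products against total consumption can create a false deficit, because any unlabeled material in the source yields products that go uncounted. In briefly reloaded diatoms, old nitrate can make up half the store. That requires an earlier, unlabeled supply to persist, however. Twenty doublings dilute your inoculum's contents about a millionfold, and all the nitrate acquired since is tracer.

You can therefore use the tracer's enrichment as usual. Dividing 65% by 0.98 gives about 66%, so with calibrated assays, roughly a third of the nitrogen lies outside your measured products. The budget cannot say where, so test for leakage and assimilation directly.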